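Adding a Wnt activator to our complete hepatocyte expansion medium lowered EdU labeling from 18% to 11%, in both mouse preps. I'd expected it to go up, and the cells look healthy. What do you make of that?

My best bet is that you've overshot the Wnt optimum, especially if the complete medium already contains CHIR99021 or R-spondin. Strong signaling can favor a pericentral metabolic state over proliferation. If you added a GSK3 inhibitor, it could also slow cycling through other pathways. Alternatively, treated cells may have grown earlier and become contact inhibited before the pulse.

Try zero, a tenth, a third and the full dose, with and without any existing Wnt components, keeping solvent matched and cells subconfluent. Measure EdU and cell counts at 24, 48 and 72 hours, plus Axin2 and Glul.

Rising markers with falling EdU support overshoot, flat markers suggest another drug effect, and higher counts suggest crowding. If no dose beats your original medium, leave the activator out.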